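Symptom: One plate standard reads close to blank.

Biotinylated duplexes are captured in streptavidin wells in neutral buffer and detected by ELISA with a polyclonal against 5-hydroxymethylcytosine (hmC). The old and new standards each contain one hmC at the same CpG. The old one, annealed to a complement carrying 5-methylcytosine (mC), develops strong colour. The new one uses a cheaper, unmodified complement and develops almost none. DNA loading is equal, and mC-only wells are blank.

Likely cause: The antibody may need a modified cytosine on the other strand to bind duplex hmC well. Equal hmC content then gives unequal colour, and extra antibody may not help. Blank mC wells show only that mC alone is insufficient.

Action: Coat equal amounts of sequence-matched hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes, then compare background-subtracted absorbance across antibody dilutions. Strong hmC/mC signal with weak hmC/C and mC/mC signals confirms the diagnosis. Run this check, since the preference is documented for just one polyclonal. To measure total hmC, fully denature both standards and samples.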